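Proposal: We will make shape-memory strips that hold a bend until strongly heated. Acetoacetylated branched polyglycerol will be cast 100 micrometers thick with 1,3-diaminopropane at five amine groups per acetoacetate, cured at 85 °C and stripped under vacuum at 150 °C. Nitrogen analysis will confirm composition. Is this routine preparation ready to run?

Review: The recipe supplies one partner in large excess and tests no smaller amount. Beyond an optimum, a surplus often feeds a process that competes with the intended one. Bacterial geneticists meet this when delivering DNA by mating: too many donors engage each recipient repeatedly and can kill it, leaving fewer edited cells.

Here the surplus is diamine, and the casualty is the glass transition temperature (Tg) that sets when a strip recovers its shape. The strips would let go too early, and a useful material might be rejected.

With this diamine, singly attached molecules apparently cyclise onto their own enamine. The six-membered aminal forms no bridge and remains after stripping, even in thin films. Thus Tg crests near stoichiometry instead of levelling off as with longer diamines, and nitrogen analysis misses the problem. Please reduce the feed to 1.0–1.2, map Tg at close intervals up to 2.5, and qualify the strips by rubbery modulus.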